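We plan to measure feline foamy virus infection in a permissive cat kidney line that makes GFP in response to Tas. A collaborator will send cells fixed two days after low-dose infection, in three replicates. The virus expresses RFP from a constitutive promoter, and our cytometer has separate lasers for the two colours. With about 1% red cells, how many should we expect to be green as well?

Notice that one of your colours asks more of the cell than the other. When a signal depends on something following the event of interest, real events can pass unrecorded. Certain DNA-based cortisol sensors, for instance, fall silent at some temperatures while still binding cortisol, probably because binding no longer changes the DNA's shape.

For you, a genome can make RFP without Tas, but GFP has to wait for it. I would therefore suspect many red-only cells, which you might misread as a poor indicator or a resistant line.

In human HT1080 indicator cells, also permissive, only about 10% of cells with a constitutive foamy virus marker turn green by two days. A Tas-linked marker conceals that silent or defective majority. The figure rests on one construct and line, so for cat cells it is only a starting guess. Ask for a pilot sample and measure the red fraction f and its green share p. Then collect 400/(f × p) cells, provisionally 400,000, and report both fractions. If overlap is low, have your collaborator express linked RFP and Tas constitutively from an unrelated vector, which should turn most red cells green if the indicator works.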